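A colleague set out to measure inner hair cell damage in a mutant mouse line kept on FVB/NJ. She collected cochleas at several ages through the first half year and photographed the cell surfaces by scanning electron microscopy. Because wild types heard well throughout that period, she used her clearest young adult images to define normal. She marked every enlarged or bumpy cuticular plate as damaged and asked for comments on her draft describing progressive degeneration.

The draft cannot yet support that conclusion. Wild-type FVB/NJ plates can widen and acquire a small knob by about four months, and may overhang supporting cells by six, while hearing stays good. Her rule would count those cells as damaged.

The essential repair is to image wild types at every sampled age, matching background, cochlear position, and viewing angle. She should record apical area and knobs separately, then rebuild her criteria from those animals. Any rule that flags many older controls is probably measuring age. These controls will also show whether her mice undergo the change, which is documented in only one colony.

Bulges that remain doubtful need radial sections for transmission electron microscopy, since surface views may not separate the two conditions. Uniformly dense matrix indicates a normal older plate. A broken plate, or one pushed to the cell border beneath a protruding apex, indicates pathology.

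She can then recalculate affected cells over cells examined, keeping plates and bundles separate. Progression requires a growing excess over controls of the same age.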